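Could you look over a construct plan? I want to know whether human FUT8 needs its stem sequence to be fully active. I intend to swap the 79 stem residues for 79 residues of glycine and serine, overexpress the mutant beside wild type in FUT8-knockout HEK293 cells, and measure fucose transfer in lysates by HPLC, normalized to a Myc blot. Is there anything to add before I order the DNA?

Your only replacement has the same residue count as the stem. In FUT8, that linker roughly halves activity per amount of enzyme, whereas a 44-residue glycine-serine linker preserves it fully. You would blame missing sequence for a loss that a different length avoids.

Order the 44-residue version too, and don't shrink it to a minimal connector, which nearly abolishes activity. Assay both replacements, wild type and empty vector in three independent transfections, counting clipped forms when normalizing. If your best replacement reproducibly reaches wild type, conclude that activity does not require the native stem sequence under your conditions.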